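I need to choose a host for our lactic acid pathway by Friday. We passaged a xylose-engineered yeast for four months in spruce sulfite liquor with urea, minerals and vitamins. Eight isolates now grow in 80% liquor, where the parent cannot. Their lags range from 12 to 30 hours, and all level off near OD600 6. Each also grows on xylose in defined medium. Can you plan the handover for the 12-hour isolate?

Picking the quickest starter could give you a host that wastes the liquor's xylose. Those low plateaus suggest that passages ended before xylose use began, which growth in clean medium cannot rule out.

Measure residual xylose first, and proceed with any isolate that finishes it. If none does, resume evolution with 10 g/L yeast extract in most lines, so that they reach xylose, restarting at OD600 0.1 or less. Evidence for this remedy is limited, so screen the new isolates in urea-mineral liquor, ranking xylose removal and biomass above lag.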